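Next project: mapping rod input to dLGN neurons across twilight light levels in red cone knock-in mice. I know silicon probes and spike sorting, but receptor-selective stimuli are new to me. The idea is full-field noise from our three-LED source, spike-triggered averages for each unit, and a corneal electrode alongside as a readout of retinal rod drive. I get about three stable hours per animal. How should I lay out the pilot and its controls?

I'd use three or four mice to validate isolation first. Measure your LED spectra and calculate rod contrast with S and L cones silenced, allowing for lens transmission. Three LEDs leave melanopsin uncontrolled, so keep modulation above about 1 Hz.

Step upwards through four levels, roughly 1 to 1,000 isomerizations per rod per second, using spectrally measured neutral density filters. Give each ten minutes of adaptation, fifteen of rod noise updated at 30 Hz, and five each of cone noise and controls. That leaves forty minutes for readaptation and a stability repeat.

Include steady light, a blocked-light artefact check and finally a rod-saturating background, where immediate surviving responses suggest cone leakage (rods can recover with prolonged exposure). Check the ERG with sinusoids too, since weak noise responses can be undetectable corneally. Around or above your top level, the rod-directed ERG may resemble an inverted cone response. This isn't universal, so check against your dimmest trace and keep inverted levels out of your rod drive estimate.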